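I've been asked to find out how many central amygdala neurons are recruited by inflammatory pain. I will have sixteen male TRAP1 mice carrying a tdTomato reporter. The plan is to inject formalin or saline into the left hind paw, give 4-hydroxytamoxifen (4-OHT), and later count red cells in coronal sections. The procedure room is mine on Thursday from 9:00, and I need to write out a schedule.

My first instinct is to give 4-OHT at two hours, around peak Fos. But what I need is a difference between formalin and saline, and in these mice a saline paw injection raises central amygdala labeling by itself at that delay. I would be permanently marking cells that might respond to any injection. Handling and the needle may be responsible, or perhaps the mild pain of fluid in the paw.

At five hours, saline labeling is near the unstimulated baseline and formalin labeling is still well above it. That is the contrast I want, so the rest of the schedule gets built around it.

1. I'll assign eight mice to each group and habituate them all to the injection posture for the five days before Thursday.
2. Starting at 9:00, I'll inject the paws without anesthesia, alternating formalin and saline at equal volumes. I'll write down the time for each mouse and return it to its home cage.
3. Shortly before dosing, I'll make fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.
4. Starting at 14:00, I'll give 50 mg/kg intraperitoneally, which is 0.25 mL for a 25 g mouse. I'll keep the morning's order and spacing so that every animal, including every saline control, waits five hours.
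5. After allowing the same time for reporter expression in both groups, I'll perfuse, section and count matched levels of the central amygdala with the slides coded.
6. I'll average the sections within each mouse and compare the groups using those eight values apiece. Extra sections don't give me extra replicates.

A morning booking alone won't cover this. I'm reserving the room through the afternoon, with paws at 9:00 and 4-OHT at 14:00.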